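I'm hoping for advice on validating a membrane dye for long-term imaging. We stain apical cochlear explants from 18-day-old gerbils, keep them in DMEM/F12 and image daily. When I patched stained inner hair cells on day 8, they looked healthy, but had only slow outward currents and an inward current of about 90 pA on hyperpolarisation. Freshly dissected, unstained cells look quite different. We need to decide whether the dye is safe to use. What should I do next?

Don't reject the dye yet. Unstained cells also survive eight days in that medium while losing fast BK current by about day 5 and regaining roughly 100 pA of immature inward rectifier. Its millimolar calcium suppresses the resting transducer current that maintains maturity. Repeat with free calcium verified at about 40 µM, using roughly 2.2 mM HEDTA, to preserve more BK. Compare stained and unstained day-8 cells alongside fresh ones, since these figures are only rough guides from few cells. Extra loss with staining would implicate the dye, possibly through transducer block.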